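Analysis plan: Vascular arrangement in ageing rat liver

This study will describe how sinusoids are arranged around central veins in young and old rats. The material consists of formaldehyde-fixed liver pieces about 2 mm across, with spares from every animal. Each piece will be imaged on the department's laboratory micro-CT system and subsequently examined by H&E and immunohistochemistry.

Most people would first scan unstained paraffin, and so will we, adding narrow cores, long scans, drift correction and phase retrieval to seek cellular detail. Because laboratories' results vary and liver can show poor contrast, we will check pilot slices against matching histology.

If sinusoids cannot be followed, we will freeze-dry fixed, unstained pieces, scan them air-filled, then rehydrate and embed for H&E and immunostaining. Architecture should largely persist, although only about 30% of volume (two-thirds of length) may remain. Evidence is limited, so we will measure shrinkage and include conventionally processed staining controls.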